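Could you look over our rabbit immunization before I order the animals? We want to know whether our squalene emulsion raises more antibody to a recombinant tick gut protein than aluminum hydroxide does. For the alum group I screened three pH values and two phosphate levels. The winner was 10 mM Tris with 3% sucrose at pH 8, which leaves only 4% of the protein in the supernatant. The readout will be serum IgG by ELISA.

Percent adsorption does not rank the potency of alum formulations. Two mixtures can bind nearly all their antigen, yet the one without salt can immunize much less well. Your buffer's ionic strength, I = ½Σcz² for ion concentrations c and charges z, is only about 5 mM, so it could flatter your emulsion.

1. Remake the alum formulation in 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. These are final concentrations, after the gel is added.
2. Recheck adsorption and conformational epitopes. Binding of 70–80% is no reason to reject it.
3. Fix mixing and holding times, and check that batches settle alike.
4. Pilot it against your present buffer at three antigen doses spanning a hundredfold range, with aluminum constant and an antigen-only control. Choose by IgG across doses.
5. Compare the winner with the emulsion after every injection.

If you can afford just one alum group, use the salted one. Evidence for the salt effect is narrow, and the pilot will show whether it extends to your protein in rabbits.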